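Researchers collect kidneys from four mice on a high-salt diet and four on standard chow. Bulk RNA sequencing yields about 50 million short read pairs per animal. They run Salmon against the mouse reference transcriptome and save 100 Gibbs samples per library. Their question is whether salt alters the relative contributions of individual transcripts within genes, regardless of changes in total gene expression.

**1. Which analysis should they run, and why not use Salmon's counts directly?**
Reads shared among isoforms make the estimates noisier than a negative binomial model expects. They should import with catchSalmon, take counts ÷ overdispersion for every transcript, and store the result with gene identifiers in a DGEList. Next come filterByExpr, normLibSizes, glmQLFit and diffSplice on the diet coefficient, using edgeR 4.6 or newer. The t-tests in topSplice rank the transcripts.

**2. Would satuRn on that same matrix make a good second opinion?**
No. The division that improves edgeR, limma and DEXSeq's gene tests puts more false positives among satuRn's best hits, so satuRn requires raw estimates. Even then, four mice per diet give it much less power than diffSplice, and an empty list means little. DRIMSeq makes too many false calls with either matrix.

**3. How can they tell whether the correction worked?**
The recommendation is simulation-based, and other groups' findings vary. They should look for higher prior degrees of freedom after dividing, a tighter dispersion trend, and t-test P-values spread evenly except for an excess near zero.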